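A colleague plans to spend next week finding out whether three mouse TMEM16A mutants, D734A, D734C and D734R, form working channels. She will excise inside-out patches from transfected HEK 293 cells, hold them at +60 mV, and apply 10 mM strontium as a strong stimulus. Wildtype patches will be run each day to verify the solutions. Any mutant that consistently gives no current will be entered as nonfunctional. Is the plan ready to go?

The plan needs one more solution, or it will misclassify all three mutants. In this preparation, none of them responds to 10 mM strontium, and all of them open robustly in millimolar cadmium. The daily wildtype patch won't expose the mistake, because it only shows that strontium works on a normal channel. Switching to high calcium would recover D734A, but D734R stays silent even at 10 mM.

Cadmium looks like a poor choice, since wildtype needs around a thousand times more of it than of calcium. What matters for this control is how much sensitivity survives the mutation, and changes at D734 shift the cadmium EC50 much less than those of the other two ions. A need for fewer ligands might explain this, as might a separate weak site, but neither explanation is proven.

She should revise the protocol in this way.

1. Prepare a solution containing 140 mM NaCl, 10 mM HEPES and 10 mM CdCl₂ at pH 7.2. It must contain no chelator, so she should not start from an EGTA-buffered bath. A cautious dose of 100 µM would barely activate even wildtype.
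2. Record the baseline and the strontium response as intended, then rinse.
3. Apply cadmium to the cytoplasmic side of the same patch, still at +60 mV. This is the step that changes the verdict.
4. Rinse again to show that the current disappears.
5. Give cadmium to wildtype patches, which should respond, and to untransfected patches, which should not.

She should treat the amplitudes as possibly submaximal, and avoid claiming an intact calcium site or assigning the defect to binding or gating. A construct that answers to no ion belongs under "undetermined". Each mutant with a reversible cadmium current that the untransfected patches lack should be entered as a functional surface channel with impaired strontium activation.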